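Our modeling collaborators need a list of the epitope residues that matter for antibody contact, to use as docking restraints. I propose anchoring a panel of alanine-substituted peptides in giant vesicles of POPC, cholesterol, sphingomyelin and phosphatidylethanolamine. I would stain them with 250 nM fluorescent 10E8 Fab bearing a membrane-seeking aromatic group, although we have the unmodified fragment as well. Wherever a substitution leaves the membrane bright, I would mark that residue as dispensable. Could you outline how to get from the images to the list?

Establish that a vesicle with nothing to recognize is dark before scoring any substitution. This conjugate binds bare plasma-membrane-like giant vesicles without its epitope, and both cholesterol and phosphatidylethanolamine increase such binding relative to POPC. An essential residue could therefore look dispensable.

Incubate peptide-free vesicles with each Fab for 15 minutes and calculate membrane intensity over background. If the conjugate exceeds about 1, titrate the polymer-bearing lipid DSPE-PEG2000 from 1 to 5 mol%. Choose the lowest level that matches unmodified Fab, then compare every variant with the intact peptide at that level and at equal peptide density.

You ask, "Can I count on the coating working with my lipids?" Not until you have titrated it. In 2:2:1 POPC:cholesterol:sphingomyelin, 3 mol% removes the unwanted binding and leaves the conjugate's recognition detectable, but your blend could need a different amount. Use your blend if the coated blank is dark and the intact epitope is bright. Otherwise, run the panel in the 2:2:1 mixture with 3 mol%.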